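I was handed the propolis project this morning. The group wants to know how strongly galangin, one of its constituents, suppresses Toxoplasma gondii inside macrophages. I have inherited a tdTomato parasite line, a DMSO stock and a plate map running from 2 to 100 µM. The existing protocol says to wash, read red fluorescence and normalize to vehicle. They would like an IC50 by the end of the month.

Galangin is a flavonol aglycone, so at tens of micromolar my macrophages could glow red despite washing and blanking, hiding real inhibition. I will get the IC50 from Giemsa-stained slides, counting parasites in 200–500 cells per culture. I will multiply percent infected by mean parasites per infected cell, then fit 100 × (1 − treated index/vehicle index) against dose. The evidence is slim and concerns Leishmania, so I will also read treated, washed, uninfected cells, keeping fluorescence only at doses where they match vehicle and infected wells show no rise.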